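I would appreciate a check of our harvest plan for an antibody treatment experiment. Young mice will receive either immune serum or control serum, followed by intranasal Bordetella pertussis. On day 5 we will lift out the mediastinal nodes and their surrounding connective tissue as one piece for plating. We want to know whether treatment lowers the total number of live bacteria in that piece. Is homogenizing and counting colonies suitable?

The detail that matters is that your outcome covers the whole piece, connective tissue included. Every living bacterium in it belongs in the total, wherever it lies.

I would ask for matched sections if you meant to say that serum keeps bacteria out of the lymphoid tissue itself. Day 5 colonies cannot establish that, since some pertussis strains grow readily from nodes in which they are visible only on the outside. Your comparison makes no claim about position, so standard quantitative culture answers it.

Use the same anatomical boundaries in every mouse, ideally with the dissector unaware of the treatment, and avoid nicking the lung or airway. Homogenize each piece thoroughly in a fixed volume and plate a dilution series. Correct the counts for dilution and for the portion plated, then compare the groups on a log scale, with the detection limit shown and negative samples retained in the analysis.

Go ahead without trimming or imaging, and label the outcome as viable bacteria per mediastinal node and tissue sample.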